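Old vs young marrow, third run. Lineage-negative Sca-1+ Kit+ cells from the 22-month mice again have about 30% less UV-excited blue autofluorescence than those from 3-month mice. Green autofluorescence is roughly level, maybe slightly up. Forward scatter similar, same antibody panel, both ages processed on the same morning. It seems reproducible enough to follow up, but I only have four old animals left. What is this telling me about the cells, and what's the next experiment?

Your old cells probably hold less NAD(P)H on average, but my first suspect is a different cell mixture. With age, the LSK gate shifts toward CD150-high stem cells and away from lymphoid-primed progenitors. A more oxidized state or a smaller NAD(P) pool could also explain it, and one experiment can help separate all three.

1. Pilot on young mice, adding CD150 and CD48 in colors that spare both autofluorescence channels. Check spillover against unstained cells.
2. Run two old and two young mice individually, then repeat on another day. Rest cells for 20 minutes at 37°C in glucose-containing buffer.
3. Split each sample into vehicle, 1 µM rotenone and about 1 µM FCCP, and read after 10 to 15 minutes, aiming for 500 live CD150+ CD48-negative LSK cells per tube.

If the gap disappears within matched subsets, it's composition. If it persists but rotenone closes it, the old cells are probably more oxidized. If their rotenone maximum and response range stay low, suspect a smaller pool or fewer mitochondria, and follow up with a luminescent NAD/NADH assay on sorted cells. I wouldn't lean on the green signal, which can include age-related lipofuscin.

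Chronically impaired respiration can also leave NAD(P)H low, though evidence is mixed and this may not hold in marrow. To check, add an oligomycin tube, titrated in your pilot. If NAD(P)H rises in young cells but barely moves in matched old ones, suspect a defect and confirm by measuring oxygen consumption.

Harvest hips and spine as well as legs, and freeze spare marrow so that follow-up needs no more old mice.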